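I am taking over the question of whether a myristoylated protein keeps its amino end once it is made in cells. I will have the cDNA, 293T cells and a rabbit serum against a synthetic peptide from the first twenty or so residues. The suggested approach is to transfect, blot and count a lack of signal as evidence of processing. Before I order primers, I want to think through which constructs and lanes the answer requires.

First I need a tag at the far end, so that I can see the protein whatever happens at its N terminus. Without one, absent, cleaved and intact but unrecognized protein could all give me the same empty lane. In short Plasmodium calpain fusions, Gly2-dependent acylation blocks binding by one serum raised against an unmodified peptide, even after SDS-PAGE. I won't assume that my serum fails, but I will design for that risk.

That means two constructs with C-terminal YFP, wild type and nonmyristoylatable G2A. I will run them side by side, probe with anti-GFP starting at 1:5,000, strip, and reprobe with the serum starting at 1:250. Then I will divide serum signal by tag signal for each.

If acylation interferes, I expect tag bands in both lanes and a clearly lower ratio for wild type. I would call that undercounting, and confirm the lipid by tritiated myristate labeling and immunoprecipitation through the tag. Today I will order primers for both fusions and strike the rule that no signal means processing.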